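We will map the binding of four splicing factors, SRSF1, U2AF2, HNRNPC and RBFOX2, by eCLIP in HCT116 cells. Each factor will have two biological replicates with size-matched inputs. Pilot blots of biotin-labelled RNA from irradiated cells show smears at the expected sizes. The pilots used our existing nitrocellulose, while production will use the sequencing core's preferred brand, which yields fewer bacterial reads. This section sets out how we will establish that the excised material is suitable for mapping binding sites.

The pilot smears cannot be counted wholly as crosslinked complexes, because nitrocellulose can retain non-crosslinked RNA to a degree that depends on supplier and product. Fewer bacterial reads indicate less contamination, which is compatible with greater retention. We will assess the two properties separately.

**Paired samples.** For every factor, we will immunoprecipitate from equal numbers of irradiated and unirradiated cells and ligate biotinylated cytidine instead of the RNA adapter. Each pair will be divided between the two brands, run in neighbouring lanes and detected by chemiluminescence.

**Primary measure.** Within the planned excision window, at a common exposure free of saturation, we will calculate (irradiated intensity − local background) / (unirradiated intensity − local background). Its inverse will be reported as the approximate UV-independent fraction. We anticipate slightly less than a tenth, although an individual factor may reach a fifth or more.

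**Follow-up.** Ratios under about five will be investigated but will not trigger exclusion, as this threshold has not been validated. Unirradiated signal that diminishes on the other brand will point to the membrane. Low signal in both lanes will prompt a review of crosslinking and recovery.

**Contamination.** We will count foreign reads in the inputs, which are especially exposed because they receive adapters only after transfer.

**Acceptance.** Any flagged factor will have replicate libraries prepared on both brands. We will compare peak fold-enrichment over size-matched input, recovery of significant peaks, and enrichment of repetitive and abundant RNA families. The core's brand will be accepted if agreement across brands resembles agreement between replicates within a brand. Visible background generally has little influence on these profiles, but the evidence is limited and we will not extend it to analyses lacking input normalization.

**Reporting.** Our methods will give the membrane catalogue number and each factor's ratio, and will state that transfer enriches for crosslinked RNA while leaving a product-dependent remainder of non-crosslinked RNA.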